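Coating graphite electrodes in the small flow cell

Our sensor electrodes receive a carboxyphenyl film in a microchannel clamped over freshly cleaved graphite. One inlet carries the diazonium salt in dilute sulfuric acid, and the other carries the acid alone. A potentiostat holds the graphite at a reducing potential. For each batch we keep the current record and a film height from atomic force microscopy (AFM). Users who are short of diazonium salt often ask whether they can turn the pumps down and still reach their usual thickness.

You can, provided you make the ordinary checks on charge and film height.

Slowing the pumps needs special care when iodide is used to generate the aryl radicals. That reaction also makes iodine, which builds up in slowly moving liquid and appears to consume the radicals before they attach. In this cell the electrode supplies the electrons, and neither feed contains iodide. No iodine forms, so there is no iodine-driven optimum to search for. Follow the normal electrografting procedure.

1. Prepare fresh diazonium solution and keep it cold and shaded. The salt decomposes on standing, which makes batches inconsistent.

2. Cleave the graphite, seal the cell and flush out all bubbles. A bubble leaves a bare patch and can break contact with the reference electrode.

3. Lower both flows by the same factor, staying within the range where the pumps run smoothly. Keeping their ratio fixed preserves each stream's share of the channel.

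4. Apply the usual potential and record the current. Expect it to decay, because the growing film hinders electron transfer.

5. Run until the charge approaches that of a normal batch. This may take longer, since slower flow delivers less reagent. Charge is only a guide, because some radicals never attach.

6. Rinse with the acid and then with water, and dry the electrode. Loose deposits would otherwise add to the apparent height.

7. Scratch a small window down to graphite and measure the step by AFM at the usual channel position. Using the same position keeps variation along the channel out of the comparison.

8. If the film is too thin, lengthen the deposition or make the potential slightly more negative, changing one setting at a time. Once the height matches your usual value, record the settings and coat the remaining electrodes.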